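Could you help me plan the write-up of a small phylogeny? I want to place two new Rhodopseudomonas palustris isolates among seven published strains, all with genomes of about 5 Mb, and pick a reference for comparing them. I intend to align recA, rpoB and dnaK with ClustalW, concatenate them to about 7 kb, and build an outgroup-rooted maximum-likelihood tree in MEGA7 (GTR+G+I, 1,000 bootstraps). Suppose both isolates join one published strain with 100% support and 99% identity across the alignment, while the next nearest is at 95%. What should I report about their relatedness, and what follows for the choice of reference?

If this placement later proved wrong despite perfect support, the likeliest cause would be the choice of markers. Your 7 kb covers about 0.14% of the genome, and bootstrapping only resamples those sites. It cannot reveal that a gene arrived by recombination and has a different history from the rest of the chromosome.

The margin makes that unlikely here, though. Your isolates differ from the nearest strain at roughly 70 sites and from the next at roughly 350. Reversing that ranking would take replacement of much of the alignment, probably involving more than one of these separate core loci. Since rpoB is the longest and could dominate, it is worth checking that each gene alone gives the same nearest neighbour. Marker choice is much more likely to disturb short, deep branches than a grouping this distinct.

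The other possible mistake is reading 99% as genome-wide identity. Housekeeping genes are conserved, so average nucleotide identity will probably be somewhat lower, and plasmids, prophages and metabolic islands can differ between close relatives. That limits your wording but is unlikely to change which reference is best.

I would report that both isolates form a clade with that published strain, with 100% bootstrap support and 99% identity across concatenated recA, rpoB and dnaK, compared with 95% for the next nearest. Call it their closest relative among the seven examined, without claiming that they are the same strain, and use it as your reference. If you go on to compare whole genomes, add average nucleotide identity and examine any sequence that does not map, since genes absent from the reference would otherwise be missed.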